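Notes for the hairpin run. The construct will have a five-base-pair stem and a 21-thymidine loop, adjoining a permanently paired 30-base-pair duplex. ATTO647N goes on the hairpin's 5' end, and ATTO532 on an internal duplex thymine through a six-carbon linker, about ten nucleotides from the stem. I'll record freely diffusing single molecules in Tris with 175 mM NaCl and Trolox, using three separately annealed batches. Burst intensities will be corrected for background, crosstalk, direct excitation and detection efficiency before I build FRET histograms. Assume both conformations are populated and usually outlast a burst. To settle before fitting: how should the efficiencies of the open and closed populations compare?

Your geometry gives a useful starting estimate. Closing brings the 5' acceptor to the junction, about ten base pairs from the donor. That is 3.4 nm along the helix, or roughly 4–5 nm allowing for linkers and helical offset. Opening inserts about 31 nucleotides of flexible single strand, taking the typical separation to roughly 7–8 nm. These distances fall on either side of the pair's Förster radius of around 6 nm.

If the efficiencies came out misleading despite agreement between batches, I would look for a change in the donor on closing, since one set of correction factors assumes the dyes behave alike in both states. Quenching or restricted rotation would reproduce in every batch. However, your donor sits on a flexible linker in permanently paired DNA, a full helical turn from the stem. Its neighbouring bases don't change, and the stem is largely beyond its reach. The Förster radius also depends only on the sixth root of quantum yield and orientation factor. Cancelling a distance change from 7.5 to 4.5 nm would take roughly a twentyfold fall in their product, which is implausible here.

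The acceptor is more exposed to change, because it could stack at the closed stem's end. That might shift the peak somewhat or alter the fraction closed, but it would still hold the acceptor near a mobile donor, so it should not reverse the order. You have also specified that both states are populated.

Expect two resolved populations, with the closed hairpin at high efficiency, roughly 0.7–0.9, and the open hairpin at low efficiency, roughly 0.2–0.4. Because the states usually outlast a burst, only a modest bridge should connect them. Assign them that way, let the peak positions float in the fit, and keep donor-only bursts near zero out of the open population.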